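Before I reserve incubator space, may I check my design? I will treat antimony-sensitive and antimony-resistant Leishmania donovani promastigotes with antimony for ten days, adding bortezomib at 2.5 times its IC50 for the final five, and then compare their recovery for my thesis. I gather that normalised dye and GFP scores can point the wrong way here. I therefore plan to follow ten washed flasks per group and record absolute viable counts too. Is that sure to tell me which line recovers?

Yes, following the flasks will tell you which line recovers by the day you state. The concern is real. The sensitive line retains near-control viability but mostly fails to regrow within 21 days, and the resistant line regrows despite showing almost no viable cells. Absolute counts are worth having, though they might or might not track recovery.

Keep the ten flasks independent and include antimony-only groups. Spin at 1800 × g for 10 minutes, resuspend in drug-free growth medium at 26 °C, and search weekly for motile promastigotes. Report how many of the ten have regrown by day 21.

A negative flask at that point could contain cells that will never divide or cells that have yet to wake. To tell these apart, count viable cells in treated and control samples, wash well, plate a limiting dilution and compare regrowth per viable cell weekly for six to eight weeks. Since antimony alone can entail a five-week lag, reserve the incubator for eight weeks and attach a date to every negative result.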